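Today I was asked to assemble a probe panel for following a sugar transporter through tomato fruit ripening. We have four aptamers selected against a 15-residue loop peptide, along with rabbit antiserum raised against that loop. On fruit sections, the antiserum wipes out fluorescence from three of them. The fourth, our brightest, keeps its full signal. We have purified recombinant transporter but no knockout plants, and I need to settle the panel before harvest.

Calling the fourth probe off-target would assume that polyclonal means complete coverage. Yet this loop has room for two epitopes, and aptamer selection is indifferent to which one a rabbit finds immunogenic. Evidence on how often such gaps occur is thin, so I need to check our own serum.

I will coat protein A beads with its antibodies, wash, and incubate equal portions for an hour with or without 3 µM loop peptide. Washing three times matters, because the remaining peptide must be antibody-bound. Each portion then receives 1 µM aptamer for an hour, with a blocked probe tested separately. I will wash three times, release the DNA with 0.15 M NaOH, add equimolar HCl and count copies in replicate by calibrated qPCR. A raised ratio of plus-peptide to minus-peptide copies for the bright probe alone would suggest a free site.

Next comes the fruit itself. A 50-fold molar excess of soluble transporter, premixed with 250 nM aptamer and present throughout staining, should dim this probe but spare an unrelated one. If both tests pass and a blot detects transporter in its pull-down, it joins the panel.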